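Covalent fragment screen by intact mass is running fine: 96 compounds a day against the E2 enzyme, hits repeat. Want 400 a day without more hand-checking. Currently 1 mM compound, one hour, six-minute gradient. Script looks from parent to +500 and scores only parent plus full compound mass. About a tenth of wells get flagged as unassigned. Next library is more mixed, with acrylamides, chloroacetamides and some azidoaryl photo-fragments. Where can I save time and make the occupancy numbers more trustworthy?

Fix the scoring first, since it will miss chloroacetamide and azide hits, then shorten the gradient.

1. Assign masses by chemistry. Acrylamides add their full mass, and chloroacetamides lose HCl (36.5 Da). For azides, score compound mass minus N2 (28 Da), and run dark controls because at 1 mM they may form sulfenamides with a reactive cysteine.
2. Search from about -100 to +1,200 Da. Include double adducts, oxidation (+16, +32), dehydroalanine (-34) and, for azides, sulfur loss (-32), and calculate occupancy against all protein species. The -32 peak may be fragmented adduct, so count it as labeled if softer source conditions trade it for adduct. Test the script on your existing unassigned wells.
3. Use a two-minute trap-and-elute cycle, giving 400 wells in about 13 hours. Check carryover with blanks.
4. Quench at one hour with formic acid to about 0.5%, so queue time doesn't inflate occupancy.
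5. Include DMSO and positive controls on every plate. Retest hits at 100 to 200 µM, as 1 mM favors nonspecific labeling, and against the catalytic cysteine mutant.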